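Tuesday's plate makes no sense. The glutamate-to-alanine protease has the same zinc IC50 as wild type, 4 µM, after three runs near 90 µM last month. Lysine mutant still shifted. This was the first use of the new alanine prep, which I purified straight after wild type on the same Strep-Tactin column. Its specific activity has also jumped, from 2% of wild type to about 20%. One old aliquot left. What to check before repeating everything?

Your best bet is wild-type carryover from the column. With a mutant this weak, about 18% wild-type protein would supply 90% of the activity, explaining both the jump and the IC50. A mixed culture or plasmid stock comes second. The shifted lysine mutant suggests the assay is fine.

1. Run one plate with wild type, the new prep and a little of the old aliquot, taking zinc to about 1 mM. If the old prep still gives 90 µM, the new prep is at fault. Look for a small resistant tail in its curve.
2. Get an intact mass on the new prep. Wild type will be 58 Da heavier than the mutant. Use peptide mapping if they don't resolve.
3. Sequence the plasmid, ideally from the expression culture, and inspect that codon for mixed peaks. Clean DNA with mixed protein points to the column. Mixed DNA means retransforming and verifying a single colony.

Then purify fresh lysate on new resin reserved for that mutant. Repurifying this prep won't help, because both proteins carry the tag. Activity near 2% and an IC50 near 90 µM would mean you need only repeat experiments that used the suspect prep.

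Keep the remaining old aliquot as your reference, and in future purify weak mutants before wild type.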